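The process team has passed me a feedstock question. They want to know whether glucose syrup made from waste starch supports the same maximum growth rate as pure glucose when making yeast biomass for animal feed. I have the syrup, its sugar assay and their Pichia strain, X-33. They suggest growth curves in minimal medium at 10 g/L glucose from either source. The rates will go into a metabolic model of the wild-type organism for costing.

Before comparing sugars, I have to make sure that something else is not setting the pace. X-33 is sold as wild type, but a C557G substitution impairs its His4 and makes it slow without histidine. Two feedstocks could look equal because histidine synthesis holds both back. The syrup could even look better if it brings in a little histidine.

1. I will obtain Y-11430 (CBS7435) for the wild-type model. X-33 remains relevant as the team's strain, but it has an altered cell wall and over 70 further mutations passed down from GS115, so even when supplemented it cannot stand in for that ancestor.

2. I will add filter-sterilized L-histidine at both the seed and test stages. Besides sugar, each litre will contain 13.4 g of yeast nitrogen base with ammonium sulfate and no amino acids, plus 0.4 mg of biotin, buffered at pH 6.0 with 100 mM potassium phosphate.

3. I expect 10 g/L glucose to give about 5 g/L dry biomass. Using the rough yeast requirement of 10–15 mg per gram, I need 50–75 mg/L histidine. The customary 40 mg/L could be exhausted, so I choose 75 mg/L.

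4. For each strain and feedstock, I will set up replicates at 0, 75 and 150 mg/L, read OD hourly against matching blanks, and obtain µ from the linear region of ln(OD) against time. How much omission costs is not well established, and 1 − µ(without)/µ(with) will tell me for these media.

5. I will compare syrup with pure glucose only at a dose where doubling brings no further increase. Y-11430 should change little with histidine. If X-33 still differs from it, I will suspect the background mutations.

6. Each rate I send back will name its strain, feedstock and supplement. For supplemented cultures, the model must permit histidine uptake, capped at measured consumption or biomass demand so that it cannot become an unlimited nutrient.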